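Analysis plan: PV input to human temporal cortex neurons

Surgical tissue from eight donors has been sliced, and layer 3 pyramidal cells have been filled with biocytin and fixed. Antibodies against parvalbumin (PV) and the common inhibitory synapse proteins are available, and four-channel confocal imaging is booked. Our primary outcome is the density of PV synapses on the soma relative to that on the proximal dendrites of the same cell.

Standard scoring requires a gephyrin punctum, which risks lowering this outcome artificially. Mouse cortical PV synapses lack detectable gephyrin about two to three times as often on somata as on dendrites, where roughly one in ten is missed. Evidence is sparse and may not transfer to humans, so we will import no correction factor.

**Definition.** We will image biocytin, PV, synapsin and GABA-A receptor α1. A qualifying bouton must contain PV and synapsin, touch the fill, and appose a surface receptor punctum across a 3D edge gap of at most 0.15 µm. Thresholds will be set against background and varied.

**Calibration.** Because α1 coverage is unestablished, we will identify a subset of synapses by correlative electron microscopy and determine the fraction detected in each compartment separately. We will consider γ2 if subunit composition varies. Displacing the receptor image will estimate accidental matches.

**Estimation.** For each compartment, corrected density will equal (confirmed contacts − accidental matches)/(detection fraction × surface area). Total and confirmed contacts will both be tabulated per cell, and conflicting conclusions will be flagged as possible effects of marker coverage.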